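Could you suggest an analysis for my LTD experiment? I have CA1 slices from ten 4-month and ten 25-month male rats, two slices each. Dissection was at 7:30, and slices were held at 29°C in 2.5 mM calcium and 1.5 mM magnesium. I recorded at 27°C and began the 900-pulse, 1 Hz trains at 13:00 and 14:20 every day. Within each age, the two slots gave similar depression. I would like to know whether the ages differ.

An ordinary group comparison will do. Age differences can mislead when trains come within about five hours of dissection, because LTD is still emerging and aged slices lag. Yours began at five and a half and nearly seven hours, with no rise between them, so that concern does not apply.

Calculate each slice's percentage slope reduction 30–40 minutes after the train, and average the two slices from each rat. Compare ages with Welch's t-test, using ten animals per group. Report the difference and its confidence interval as your estimate of the difference in capacity.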